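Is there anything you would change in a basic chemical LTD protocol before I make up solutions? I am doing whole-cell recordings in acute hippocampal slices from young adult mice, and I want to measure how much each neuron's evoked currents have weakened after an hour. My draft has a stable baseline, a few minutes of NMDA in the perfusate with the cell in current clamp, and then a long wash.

Put an antagonist step before that wash. Even 3 minutes of 20 µM NMDA can push some neurons into a depolarization they never leave, probably because the drug clears slowly from tissue. Use that dose, but follow it without a gap with 100 µM APV for 5 minutes from an already primed line. Make everything in ACSF with 1.3 mM Mg²⁺ and 1 mM ascorbate. You should still get LTD, provided APV does not arrive early. The size of the protection is unmeasured, so count any cells that fail to recover.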